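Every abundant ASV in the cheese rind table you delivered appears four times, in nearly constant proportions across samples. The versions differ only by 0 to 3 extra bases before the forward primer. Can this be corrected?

Yes, and it needs no resequencing. The pattern points to heterogeneity spacers, the 0 to 3 bases added ahead of a primer to improve base diversity on Illumina runs. They should have been removed with the primers before denoising, and leaving them in split each real sequence into four ASVs.

The cleanest correction is to reprocess the reads:

1. Start from the raw demultiplexed FASTQ files, and confirm the primers and spacer design against the library protocol. Check the reverse reads too, as they may also carry spacers.

2. Trim by primer sequence with cutadapt, giving the forward primer to -g and the reverse to -G, with --discard-untrimmed. Leave the primers unanchored so that preceding bases are removed too, and set the minimum overlap to about 15. Fixed-length trimming, such as DADA2's trimLeft, would preserve the offset.

3. Check the trimming report. Usually over 90% of pairs survive, and a much lower figure suggests a wrong primer or mixed read orientation.

4. Repeat filtering, error learning, denoising, merging and chimera removal. Adjust truncation lengths for the shorter reads, keeping at least 20 bases of overlap.

5. Reassign taxonomy and rebuild any tree. Each quartet should now be one ASV with roughly the sum of the four counts. Some rare ASVs may be new, because their reads are no longer divided four ways.

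If the raw reads are unavailable, trim the primers and everything outside them from the ASV sequences, then sum the counts of those that become identical. This works well for abundant taxa, but cannot recover rare variants already lost. Avoid clustering at 97% as a shortcut, since it would also merge distinct rind organisms, such as closely related staphylococci.

Please recalculate any diversity measures, differential abundance tests and networks based on the delivered ASVs, because richness was inflated and each quartet would look like a tight association. Genus-level relative abundances should change little.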